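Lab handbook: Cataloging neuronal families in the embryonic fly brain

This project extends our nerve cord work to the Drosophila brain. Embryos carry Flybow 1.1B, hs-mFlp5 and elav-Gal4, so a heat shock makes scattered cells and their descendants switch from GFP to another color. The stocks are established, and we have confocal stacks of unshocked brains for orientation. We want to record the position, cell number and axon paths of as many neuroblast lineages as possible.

Use two shock times in separate embryos. One very early shock might seem sufficient to mark every lineage's ancestor. In the nerve cord, however, recombination appears to occur once a neuroblast has delaminated from the neuroectoderm, often after its first division. An early shock therefore undersamples late neuroblasts. This timing is inferred, and the bias needs checking in the brain.

1. Make two one-hour egg collections at 25°C. Short collections keep ages similar within each cohort.
2. Shock one cohort at stages 5–8, about 2.5–3.5 hours after laying, to catch early neuroblasts.
3. Shock the other only at stage 11, about 6–7 hours after laying, to catch late neuroblasts. Take early lineages from the first cohort, because they already have several progeny by this stage.
4. For either shock, start with sealed agar plates in a 37°C bath for 28 minutes. Adjust until clones are separable, since overlapping clones are hard to assign.
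5. Cool to 14.5°C to limit further switching. Give the early cohort 16–18 hours there and then 5.5 hours at 25°C. Give the late cohort 20 hours and then 2 hours at 25°C. Rewarming brightens the label.
6. Image live at stages 16–17, using unswitched GFP to see the cortex and neuropil.
7. Identify clones by position and axon paths, because first-born cells may be unlabeled and counts may run low. Compare with dye-filled references where available. When you need an entire lineage, label a single neuroectodermal cell with DiI.
8. Tally each lineage by cohort. Distinct lineages found mainly after the later shock suggest that the brain shares the bias, provided they are not fragments of early lineages.
9. Move the shock toward the delamination time of any scarce lineage before screening more embryos. These windows are borrowed from the nerve cord and do not guarantee full coverage even there.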